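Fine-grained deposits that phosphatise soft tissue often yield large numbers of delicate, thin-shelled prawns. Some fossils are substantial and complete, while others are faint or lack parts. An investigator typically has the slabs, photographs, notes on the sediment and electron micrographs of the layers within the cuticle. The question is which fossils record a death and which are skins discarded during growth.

A feature can separate two origins only if they leave it in different states. The procedure follows from tracing cuticle, muscle and joints through each history.

Begin with cuticle. Resorption before moulting suggests that intact endocuticle should mark a carcass, as proposed for thick-shelled lobsters. Yet thin prawn moults can remain laminated down to the fine innermost layers. The evidence is too sparse to say how often, but both histories can produce the same image. Lamination alone therefore means "indeterminate", and cannot be stretched to "likely carcass".

Muscle does differ, since a moulting animal swims away with it. Decay can also remove it, however. The first step is thus to establish that comparable fossils in the same beds routinely preserve muscle. Otherwise emptiness is uninformative.

The second step is to seek muscle throughout each body in visible and 365 nm ultraviolet light. Both tissues luminesce, so brightness cannot settle their identity.

Hence the third step is to verify apparent emptiness. Record emission from several spots, each about one square millimetre, through a 410 nm long-pass filter. Divide every spectrum by its own maximum so that shapes can be compared with known local muscle and cuticle. An empty skin should match cuticle at every spot.

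Joints supply the fourth step. Moulting can remove the carapace while leaving sternum, limbs and pleon united, whereas decay usually proceeds from a loose carapace to separation of cephalothorax and pleon. Because an exposed corpse may also lose its carapace, this clue requires quiet water and prompt covering by sediment or microbial mats.

The final step combines these results. Muscle establishes a carcass. Its verified absence from a well-exposed body indicates a moult, most securely with selective carapace loss. Other specimens stay unassigned. Record the grounds each time, and test any proposed cuticle marker against these groups before trusting it.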